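When a supporting ingredient outnumbers a protein many thousandfold, its minor chemistry can become a major influence. Take the copper enzymes that cleave polysaccharides. For some, ordinary phosphate buffer hinders activation and brings on early failure. Because one activation supports many cuts, the starting rate can look healthy while the final yield falls. One reassuring measurement doesn't clear the buffer.

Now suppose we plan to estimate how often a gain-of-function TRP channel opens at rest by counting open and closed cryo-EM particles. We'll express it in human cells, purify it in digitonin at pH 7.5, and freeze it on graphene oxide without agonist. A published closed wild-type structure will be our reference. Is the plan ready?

Digitonin, like phosphate, is everywhere and goes untested, and the closed reference is our reassuring measurement. Any preference the detergent has for one state would be counted as an effect of the mutation.

Skeletal ryanodine receptors show the danger. In CHAPS with lipid, a sensitized mutant can be mostly open, though closed in resting bilayers, while identically prepared wild type stays shut. The detergent is probably responsible. For our channel in digitonin, we can only suspect a bias, and it could run either way.

So revise the plan. Prepare your own wild type with identical detergent, buffer, support and processing. Record both channels in membranes at rest and with a little agonist, using the stimulated activity to predict their order on the grid. Try both in an unrelated detergent to see whether the populations move. Report class fractions only relative to the matched control, and take resting open probability from the recordings.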